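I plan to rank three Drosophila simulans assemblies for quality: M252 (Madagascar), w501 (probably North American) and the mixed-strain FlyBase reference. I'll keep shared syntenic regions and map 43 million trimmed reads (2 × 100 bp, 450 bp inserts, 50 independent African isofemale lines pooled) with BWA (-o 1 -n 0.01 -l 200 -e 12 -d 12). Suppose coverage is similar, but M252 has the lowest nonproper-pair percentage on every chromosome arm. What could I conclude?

You could reasonably conclude that M252 is the most structurally accurate of the three assemblies within the shared syntenic regions.

Pairs become nonproper when the mates map at the wrong distance, in the wrong orientation or to different scaffolds, or when one fails to map. Misjoins, false insertions or deletions and gaps all cause this. Because you use the same reads, settings and regions, library artefacts such as chimeric fragments contribute about equally to each assembly. An advantage on every arm also rules out a single bad region as the explanation.

Could African reads favour M252 simply through closer ancestry? That would require them to be appreciably more similar to M252 than to the other references. However, most D. simulans variation lies within populations, Madagascar is highly diverse, and non-African strains largely carry a subset of African variation. A pool of 50 lines should therefore differ from either single strain by a broadly similar amount, roughly one or two bases per read. Your settings tolerate about six differences per read, and real structural polymorphisms will produce discordant pairs against every reference. Similar coverage fits this picture, so ancestry is unlikely to decide the ranking unless the margin is very slim.

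Rank M252 first for local structural accuracy, and report the percentages for each arm so that readers can see the size of its advantage.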